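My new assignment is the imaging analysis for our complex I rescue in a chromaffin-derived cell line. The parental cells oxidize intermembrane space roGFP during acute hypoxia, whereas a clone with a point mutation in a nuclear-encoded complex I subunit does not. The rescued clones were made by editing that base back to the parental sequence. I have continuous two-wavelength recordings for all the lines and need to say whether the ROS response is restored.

What is oxidizing NADH in these rescued cells? If it were a bypass enzyme, I would need to measure on the side of the membrane it faces. In glomus cells, matrix-facing NDI1 can bring back the intermembrane signal while sending matrix ROS up instead of down, so a familiar trace can conceal a different source.

Our edit, though, just repairs the original gene. The protein is the parental one, in the same complex and facing the same way. I have no new source to track down, and the intermembrane data will answer the question.

I will take the background off both channels, divide F400 by F484, and subtract each cell's baseline ratio from its ratio late in hypoxia. Positive values will mean oxidation. I also want to see recovery on reoxygenation and a working probe, checked with 0.1 mM hydrogen peroxide. The parental line will set the expected size and spread. If the corrected clones match it and the mutant stays flat, I will write that the response is restored.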